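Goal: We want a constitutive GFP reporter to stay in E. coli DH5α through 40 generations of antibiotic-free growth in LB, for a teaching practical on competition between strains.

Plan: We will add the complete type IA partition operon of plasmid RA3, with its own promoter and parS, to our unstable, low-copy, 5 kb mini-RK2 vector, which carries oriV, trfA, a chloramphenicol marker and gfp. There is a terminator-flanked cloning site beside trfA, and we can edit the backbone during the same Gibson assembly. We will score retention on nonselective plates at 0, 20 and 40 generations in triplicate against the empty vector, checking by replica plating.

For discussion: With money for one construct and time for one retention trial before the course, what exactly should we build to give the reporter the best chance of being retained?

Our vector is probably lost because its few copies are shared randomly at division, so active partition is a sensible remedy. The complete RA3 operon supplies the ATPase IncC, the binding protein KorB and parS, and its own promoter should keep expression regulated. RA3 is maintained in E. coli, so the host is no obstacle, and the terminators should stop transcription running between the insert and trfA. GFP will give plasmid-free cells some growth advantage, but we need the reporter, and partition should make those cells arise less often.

But is transcription the only thing that can leave the insert? ParB proteins such as KorB load at parS and spread along DNA, sometimes for kilobases, silencing genes as they go. Terminators would not stop that. With trfA next door, the cassette could impair replication enough to cancel its own benefit, and no position on a 5 kb backbone is safely distant.

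A protein travelling along DNA can be obstructed by another bound tightly in its path. LacI on a strong operator is a convenient choice, provided the site stays occupied. We cannot count on the host to supply enough repressor for every plasmid copy, so the plasmid should make its own.

We will build the complete operon and parS between two high-affinity lac operators, with lacIq on the backbone and oriV, trfA, the marker and gfp all outside the operators. We will keep IPTG and lactose out of the media, since induction would release the barriers. Protection is not guaranteed, but this seems the best use of our one construct, and the trial can run as planned.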